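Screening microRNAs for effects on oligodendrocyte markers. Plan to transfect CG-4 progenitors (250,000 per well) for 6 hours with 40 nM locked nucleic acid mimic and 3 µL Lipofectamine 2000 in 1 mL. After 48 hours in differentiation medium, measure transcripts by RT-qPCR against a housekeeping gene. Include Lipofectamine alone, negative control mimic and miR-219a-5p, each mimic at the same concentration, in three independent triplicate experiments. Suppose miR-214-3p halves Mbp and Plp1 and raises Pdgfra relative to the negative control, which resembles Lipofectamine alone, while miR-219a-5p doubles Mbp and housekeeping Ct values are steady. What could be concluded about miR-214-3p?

Your key comparison is between wells receiving the same lipid and the same mimic dose, so transfection stress should largely cancel. It might not if loading cells with a mimic disrupted their own microRNA machinery, but your negative control resembles lipid alone, and miR-219a-5p moves Mbp in the expected, opposite direction. A general transfection effect is therefore unlikely.

Toxicity specific to the miR-214-3p sequence would not cancel, and steady housekeeping Ct values don't prove equal survival if you equalise RNA input. They do argue against a normalisation artefact, however, which would need a shift of about one cycle to halve your targets and would push Pdgfra down too. Selective loss of maturing cells remains possible, but it would have to be substantial, and nothing you describe points to it.

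You can reasonably conclude that the miR-214-3p mimic suppresses myelin gene expression and favours a progenitor-like profile in CG-4 cells at 48 hours, consistent with inhibited or delayed differentiation. That makes it a sound screening hit. It doesn't yet show that these transcripts are direct targets or that endogenous miR-214-3p has the same role, for which an inhibitor experiment would be the next step.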